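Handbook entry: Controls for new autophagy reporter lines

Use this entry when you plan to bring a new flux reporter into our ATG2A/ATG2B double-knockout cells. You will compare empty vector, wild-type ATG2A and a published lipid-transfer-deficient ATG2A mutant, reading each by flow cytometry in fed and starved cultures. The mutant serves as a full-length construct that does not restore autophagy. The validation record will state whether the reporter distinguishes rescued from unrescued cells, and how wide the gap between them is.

Bench experience is that published transfer-deficient ATG2A mutants can be expected to tether membranes poorly in vitro too. That matters when someone blames failed rescue on lost lipid transfer, since a mutant with two impaired activities cannot show which one the cell needs. Here the mutant is simply a loss-of-function control, and the record makes a claim only about the reporter. It does that job whichever activity it lacks, so follow the ordinary procedure, with no liposome work.

1. Introduce all three constructs into the same batch of reporter cells, using the same vector backbone. A shared background keeps differences between clones out of the comparison.
2. Confirm by immunoblot that wild type and mutant are expressed at similar levels. The mutant is there to represent cells that contain the protein but remain unrescued.
3. Plate the lines at equal density, and split each into fed and starved wells. Crowding and nutrient supply both affect autophagy, so they must match across lines.
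4. Include starved wild-type rescue cells treated with bafilomycin A1. This shows whether the reporter's response depends on lysosomal function.
5. Acquire all samples with the same instrument settings, and gate on live single cells. Changing settings between samples would shift the signal that you are comparing.
6. Repeat on separate days, and summarise each day's culture as one replicate. Cells from one well are not independent tests of the reporter.
7. Calculate the starvation response for each line, and record the gap between wild type and each negative control. This gives later users the working range.

If wild-type rescue separates reproducibly from both negative controls and bafilomycin blocks its response, accept the reporter line. Enter the mutant in the record as a non-rescuing ATG2A control.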